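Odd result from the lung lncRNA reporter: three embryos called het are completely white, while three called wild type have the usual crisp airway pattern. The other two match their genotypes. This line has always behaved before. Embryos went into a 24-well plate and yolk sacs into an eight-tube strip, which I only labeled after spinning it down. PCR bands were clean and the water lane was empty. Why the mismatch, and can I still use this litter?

You almost certainly turned the strip around before labeling it. That swaps tubes 1 and 8, 2 and 7, 3 and 6, and 4 and 5. Three pairs containing a het and a wild type would give exactly your six mismatches, while a pair sharing a genotype would still look right. Failed staining wouldn't put a crisp airway pattern in wild types, and contamination is unlikely to give such balanced errors.

The litter should be usable once you've confirmed the identities:

1. Read the gel in reverse order against the plate. All eight should now agree, and the two that already matched should occupy mirror positions and share a genotype.
2. Take a little tail or limb from each stained embryo, using clean instruments and prelabeled tubes, and genotype again. Rerunning the old lysates won't establish which embryo they came from. Lightly fixed, X-gal-stained tissue usually amplifies if you wash it in PBS, digest overnight with proteinase K at 55°C, inactivate for 10 minutes at 95°C and keep the product under about 300 bp.
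3. If reversal doesn't explain all eight, suspect another ordering slip, such as reading the plate by rows instead of columns, and trust the new embryo genotypes. These also avoid any maternal tissue carried over with the yolk sacs.

Keep the embryos in separate wells meanwhile, and record both the original and corrected calls. If the fixed tissue won't amplify but the reversal fits perfectly, I'd still use the blue embryos to illustrate the pattern, noting that their genotypes were inferred. I'd leave the litter out of genotype comparisons or penetrance counts, since you would be using the stain to validate itself.

Next time, number the strip and color the tube 1 end before collecting anything. Leaving an empty tube at one end also makes a flip obvious, even if it means starting a second strip.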